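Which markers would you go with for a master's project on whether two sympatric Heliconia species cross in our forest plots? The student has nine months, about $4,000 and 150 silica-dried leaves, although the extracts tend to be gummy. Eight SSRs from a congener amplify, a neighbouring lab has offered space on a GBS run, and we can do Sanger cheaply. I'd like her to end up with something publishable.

I'd take the GBS space, provided a pilot shows that the DNA digests. Thousands of SNPs can distinguish F1s from backcrosses and make even an absence of hybrids informative, which is her best protection for a paper. Eight borrowed SSRs may find F1s but will struggle with later generations, and chance sharing of allele lengths can make pure plants look hybrid.

1. Spend the first month on extractions from about a dozen leaves. The gum is probably polysaccharide, so wash 15 to 20 mg of ground leaf two or three times in sorbitol buffer, then use CTAB with at least 1.4 M NaCl and 1 to 2% PVP. Avoid midribs and resist adding more tissue.

2. Quantify by Qubit and run a trial digest with the neighbours' enzyme. Around 20 ng/µl of intact DNA is a typical target, but get their requirements, price and run date first.

3. Include 15 to 20 references per species, ideally from stands where each grows alone, plus all morphological intermediates, a random sample from the plots and about eight duplicates. Sample separate clumps, because Heliconia spreads by rhizomes.

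4. Allow roughly $600 for extractions, $2,500 for GBS and $300 for Sanger, keeping the rest for repeats. Aim for one to two million reads per plant, and drop to one plate of 96 if the quote demands it.

5. Call SNPs in ipyrad or Stacks, run PCA and ADMIXTURE, then plot hybrid index against interspecific heterozygosity. Leave at least three months for analysis and writing.

Switch to the SSRs if the DNA still won't digest after two months or the reads can't arrive by month five. They tolerate poorer extracts, especially diluted 1:10. Screen them early on eight plants per species, since amplifying doesn't mean they discriminate. She should also simulate pure plants from her references and analyse them with the same settings, because hybrid calls mean little unless they clearly exceed that false positive rate. If the SSRs are weak or flag any hybrids, add three or four low-copy nuclear loci with fixed differences by Sanger. A plastid spacer is useful with either approach for identifying the likely seed parent of hybrids.

Have her record flowering overlap and hummingbird visits too, so that if she finds no hybrids she can write about what keeps the species apart.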